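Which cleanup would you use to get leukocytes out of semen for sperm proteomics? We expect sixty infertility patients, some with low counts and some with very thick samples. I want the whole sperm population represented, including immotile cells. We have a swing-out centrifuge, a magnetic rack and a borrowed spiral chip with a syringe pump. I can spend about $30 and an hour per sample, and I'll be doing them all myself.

I'd use anti-CD45 magnetic beads. They remove leukocytes without selecting sperm by motility or density, work in small volumes for low counts, and let you process several samples together. Expect roughly $10 to $25 each and just under an hour after liquefaction.

Liquefy for 30 minutes at 37 °C, then count sperm and peroxidase-positive cells. Dilute in five volumes of PBS, or ten with gentle pipetting for thick samples, avoiding proteases because they clip sperm proteins. Strain at 40 µm, spin at 800 g for 10 minutes, and resuspend in 1 mL of PBS with 2 mM EDTA. For low counts, check the supernatant for sperm before discarding it.

Start with 50 µL of 4.5 µm beads, allowing at least five to ten per leukocyte, and prewash them to remove storage albumin. Rotate for 20 minutes at 4 °C, leave on the magnet for two minutes, then transfer the supernatant and repeat the magnet step. Wash twice in protein-free PBS, count, and freeze the pellet at −80 °C in a low-binding tube.

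Try three or four spare samples first, including a thick one and a low-count one, checking recovery and purity. If neutrophils persist, add anti-CD15 beads, since their CD45 is relatively weak. Then treat all sixty alike, even those with few leukocytes, so processing doesn't masquerade as biology.

The beads leave immature germ cells behind, so keep a stained smear of each preparation to help interpret outliers. A 40/80% density gradient at 300 to 400 g for 20 minutes is better if those cells must go, but it loses many of the abnormal sperm you want. The spiral retains immotile sperm and removes larger round cells, making it my fallback for heavy germ cell contamination. Thick samples can send large cells out with the sperm even at fiftyfold dilution, so also wash them or recirculate for about four passes, then check the smear. Swim-up would exclude your immotile cells altogether.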